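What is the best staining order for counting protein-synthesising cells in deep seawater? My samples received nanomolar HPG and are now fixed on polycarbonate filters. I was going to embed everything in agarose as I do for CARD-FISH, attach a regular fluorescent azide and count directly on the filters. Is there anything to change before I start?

Deep seawater with nanomolar HPG means faint cells, so background and click efficiency will largely decide your count. Click the filters unembedded, because applying agarose first roughly doubles background. Use 5–10 µM picolyl azide dye for 30 minutes, since regular azide can miss about half the detectable cells. Wash, dry and only then embed for CARD-FISH. Before imaging, dry each filter face down on a 3% gelatine-coated slide and peel it away, cutting background around threefold. Threshold against killed controls. Evidence is limited, so pilot the whole sequence and check cell and signal retention.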